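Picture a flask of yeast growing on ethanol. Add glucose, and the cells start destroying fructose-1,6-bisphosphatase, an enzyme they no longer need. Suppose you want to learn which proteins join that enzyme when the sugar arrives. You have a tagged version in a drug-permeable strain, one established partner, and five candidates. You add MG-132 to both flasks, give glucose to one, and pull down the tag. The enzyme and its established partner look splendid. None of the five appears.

How many candidates can you cross off? None, so far. You have learned that binding was undetected in cells with blocked proteasomes. That treatment can preserve your bait, enrich one partner and loosen another, all at once. Your controls then look better while your answer gets worse. Treating both flasks is no safeguard, because the drug may suppress the glucose-induced binding itself.

This warning rests on slender evidence from human cells, so we test whether it holds in yeast.

Let the clock protect your bait. Leave out the drug, sample at short intervals after glucose, and blot the pull-downs for enzyme and partners. Pick an early point when binding has begun and enzyme remains. Losing some is fine, since you can grow a bigger culture.

Now run four flasks together, with and without glucose, each with and without inhibitor. If you can afford only two, drop the inhibitor pair. Include an untagged control, subtract background from each partner band, and divide by the enzyme you precipitated. Then you can judge your five candidates.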